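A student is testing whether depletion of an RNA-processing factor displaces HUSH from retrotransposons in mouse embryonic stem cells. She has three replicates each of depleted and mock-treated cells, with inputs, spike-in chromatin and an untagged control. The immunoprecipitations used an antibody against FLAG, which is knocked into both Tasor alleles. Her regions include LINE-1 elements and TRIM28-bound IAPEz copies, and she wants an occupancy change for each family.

The usual approach reads one subunit's ChIP signal as occupancy of the whole complex. Its flaw is that a subunit shared between complexes reports all of them together.

To see when that matters, write the recovered signal as S = C + O, where C comes from the complex of interest and O from other binding. The ratio between conditions is (C₁ + O₁)/(C₀ + O₀). For MPP8, O can be substantial at TRIM28-bound LTRs, so the ratio can exceed one even as HUSH is lost. An MPP8 experiment therefore needs TASOR profiles in each condition and a split by TRIM28 occupancy.

Here, however, the tag is on TASOR, the defining subunit, and it was measured in both conditions. MPP8 bound independently at IAPEz is not what the antibody recovers. That extra term drops out, and above background the ratio reduces to C₁/C₀.

She can proceed as usual. She should call peaks against her controls, normalize to the spike-in, and calculate log2(depleted/mock) for each family with its variation across replicates. A reproducible decrease can be reported as reduced HUSH occupancy, including at IAPEz.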